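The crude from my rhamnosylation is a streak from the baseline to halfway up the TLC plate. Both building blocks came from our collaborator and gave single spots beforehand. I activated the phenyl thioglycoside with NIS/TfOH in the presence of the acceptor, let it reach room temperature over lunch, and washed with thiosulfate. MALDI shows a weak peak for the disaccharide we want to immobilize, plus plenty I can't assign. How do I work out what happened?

My first suspect is decomposition from warming with active NIS/TfOH, since rhamnosyl donors usually react well below room temperature. Thiosulfate removes the oxidant but doesn't reliably neutralize the acid. Also ask your collaborator what the immobilization linker is, because thioacetates, thioethers and alkenes can react with NIS even in the cold.

Wash the crude with bicarbonate and rerun the TLC beside both building blocks, with 1% triethylamine in the eluent. If the streak resolves, try a column. Otherwise, compare crude NMR and MALDI with the starting materials:

- Missing acetals, silyl or PMB groups point to acid damage, so run colder with less TfOH.
- Altered linker signals, or gains of 16, 32 or 48, suggest sulfur oxidation, while gains of 126 or 144 suggest iodine incorporation. A vulnerable linker calls for a trichloroacetimidate donor with catalytic TMSOTf. If it's a thioacetate, you may be able to keep your donor by preactivating it at −78 °C with AgOTf and 1.0 equivalent of p-toluenesulfenyl chloride, so the promoter is spent before you add the acceptor.
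- Donor hemiacetal alongside intact acceptor indicates water, so coevaporate with toluene and use freshly activated sieves.

The most useful control is a few milligrams of acceptor with NIS/TfOH but no donor, sampled cold and after warming.

If it survives cold, repeat with 1.2 equivalents of donor, 1.3 of NIS and 0.1 of TfOH in dichloromethane over 4 Å sieves at −40 °C. Check TLC every ten minutes, warm only as needed, and quench cold with triethylamine before washing with thiosulfate and bicarbonate.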